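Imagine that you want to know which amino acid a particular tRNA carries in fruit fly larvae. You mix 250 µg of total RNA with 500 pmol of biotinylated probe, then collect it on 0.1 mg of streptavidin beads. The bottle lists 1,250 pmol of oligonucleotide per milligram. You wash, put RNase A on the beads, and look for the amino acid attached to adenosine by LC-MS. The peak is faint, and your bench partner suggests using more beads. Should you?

There is a case in which that advice backfires. When the beads can already bind all the probe, and you digest on them in a tiny volume, doubling them can lose you most of your signal. So do the multiplication. A tenth of a milligram binds 125 pmol, and you added 500. Three quarters of your probe has nowhere to go, and you are washing it away along with its tRNA. You have no surplus, and your partner is right.

How much should you use? Multiply the probe amount by 1.25 and divide by the rated capacity. That gives you 0.5 mg.

Now run the experiment. Hybridize your RNA and probe for an hour at 50°C in 500 µl of 2× SSC at pH 4.8, where the acidity protects the bond to the amino acid. Cool the mixture, capture it, and wash with that same buffer. Resuspend the beads in 10 µl of buffer and add 11 µl of RNase A, at 1.5 U/µl in 200 mM sodium acetate. Give it ten minutes at room temperature, then stop it with 2.2 µl of 50% trichloroacetic acid.

Spin the tube, withdraw a fixed aliquot, and spike that with a fixed amount of leucine-enkephalin. Measure the liquid left over, too, because pellets carry varying amounts of wash buffer. After LC-MS, add the 2′ and 3′ isomer areas together, divide by the standard's area, and multiply by total supernatant volume over aliquot volume. A tube without enzyme and a tube with an unrelated probe should both be blank.

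That 1.25 is only a starting value, so split one preparation across 0.25, 0.5 and 1 mg in triplicate. Settle on the smallest pellet that gets you close to the maximum, and hold both it and your RNA input constant from then on.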